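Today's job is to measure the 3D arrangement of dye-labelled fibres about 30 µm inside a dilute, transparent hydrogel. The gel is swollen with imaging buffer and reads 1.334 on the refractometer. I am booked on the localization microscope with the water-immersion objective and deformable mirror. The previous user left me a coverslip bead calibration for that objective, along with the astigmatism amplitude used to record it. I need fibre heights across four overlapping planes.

Would 30 µm call for more astigmatism? It would with oil immersion, where index mismatch builds up higher-order spherical aberration that outlasts correction and rounds the spots. I would then use simulations to choose a larger amplitude.

Here, though, I am looking through water into a gel with essentially water's index, so that aberration does not accumulate. I will set the collar, correct the mirror and use the existing amplitude and calibration. After a routine stage-step check, I can record the four planes, correct drift and merge them.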